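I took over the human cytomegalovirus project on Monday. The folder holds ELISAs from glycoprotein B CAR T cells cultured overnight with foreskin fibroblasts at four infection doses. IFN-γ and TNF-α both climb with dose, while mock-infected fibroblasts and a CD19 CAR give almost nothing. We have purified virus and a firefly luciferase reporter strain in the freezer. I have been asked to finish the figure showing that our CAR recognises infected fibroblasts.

I should first put the T cells on purified virions with no fibroblasts present. Glycoprotein B sits in the viral envelope, so particles may trigger the CAR directly, and heavier infection supplies more of them. Our negative controls would be blank either way. Washing or a UV-inactivated inoculum would miss progeny released overnight.

I'll use 50,000 T cells per well, with zero virus and 0.5–8 infectious units per cell, and collect supernatant at 24 hours. Our CAR, the CD19 CAR and non-transduced cells each get the series, plus anti-CD3/CD28 as a positive control. If only ours responds to virus, it recognises virions. The evidence across CARs is too thin for me to predict that.

Next I need qPCR on infected-culture supernatants at every dose. I can then compare cocultures with virion-only wells at matched genome counts. Similar cytokine levels would mean particles could explain our curve. I won't subtract one from the other, since the stimuli may not add.

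The figure also needs evidence from the fibroblasts themselves. I'll choose the coculture day by staining unpermeabilised cells, because the CAR cannot reach internal antigen. Using the reporter strain, I'll divide supernatant luciferase after six hours of coculture by that from infected wells without T cells. A ratio above the non-transduced control indicates recent lysis. Virus-free cells expressing glycoprotein B will separately test whether cell-bound antigen triggers the CAR.

If viral load falls, cytokines could be responsible, so I'll transfer cell-free coculture supernatant to other infected fibroblasts, with and without neutralising antibodies to the cytokines. I'll also express CD19 on the targets and run its CAR across infection doses. A declining response would suggest suppression, which virion stimulation might mask, though that is unproven.

Until I have surface staining and specific lysis, my legend will describe a response to cell-associated antigen, virion-associated antigen or both.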